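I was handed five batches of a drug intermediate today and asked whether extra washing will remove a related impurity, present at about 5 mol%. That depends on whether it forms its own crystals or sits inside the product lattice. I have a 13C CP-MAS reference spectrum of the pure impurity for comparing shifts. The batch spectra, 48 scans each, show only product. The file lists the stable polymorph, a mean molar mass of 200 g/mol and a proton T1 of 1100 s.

I can't advise on washing until I can see the impurity's peaks, and at about 24 minutes per scan I won't get there by patience. Recrystallizing with a relaxation agent would erase the very arrangement I'm asked about.

Copper can go in dry, though. I'll ball-mill 200 mg with 2.2 mg of anhydrous CuCl2, which is 1.6 mol%, using 30 Hz for 30 minutes. That can leave T1 near one second and the crystal form unchanged. My instinct says the interiors are too distant, but T1 ≈ R²/(π²D), with D the spin-diffusion coefficient, depends on the square of a domain radius R that I'd only be guessing. I'll measure it by saturation recovery instead, including long delays, and recycle at 1.3 T1.

There is little precedent, so one batch goes first, with diffraction before and after. Any halo, new lines or moved peaks will send me back to gentler milling.

Could milling itself push the impurity into the lattice? Diffraction might miss that. I'll treat a physical blend of the pure compounds identically, and trust shifted impurity peaks as evidence against washing only if that blend still matches the reference.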